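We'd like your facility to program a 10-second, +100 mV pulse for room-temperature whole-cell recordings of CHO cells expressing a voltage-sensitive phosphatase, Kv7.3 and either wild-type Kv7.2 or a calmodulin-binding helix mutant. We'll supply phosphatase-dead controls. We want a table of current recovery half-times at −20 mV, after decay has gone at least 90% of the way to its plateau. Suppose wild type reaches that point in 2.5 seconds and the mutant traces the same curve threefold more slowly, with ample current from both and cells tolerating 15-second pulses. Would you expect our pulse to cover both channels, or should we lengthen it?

A curve traced threefold more slowly reaches every fractional point at three times the original time. Wild type gets 90% of the way to its plateau in 2.5 seconds, so the mutant gets there in 7.5 seconds, leaving 2.5 seconds of the pulse to spare.

Does that depend on the decay being exponential? It does not. Phosphatase-driven decay can begin with a lag while PIP2 falls, but your supposition stretches the whole curve, including any lag. For illustration, a single exponential would put the mutant about 95% of the way down at ten seconds. It would have to be more than fourfold slower than wild type to miss your criterion.

Could the recovery comparison suffer because wild type spends longer near its plateau? Both receive the same voltage for the same time, so the phosphatase gets the same stimulus, even if the channels report the loss of lipid differently. Recovery half-times may reflect channel affinity for PIP2 as well as its resynthesis, but that concerns the interpretation of a difference. A longer pulse would not separate those contributions, and the table you want requires only that both currents pass the stated threshold before recovery begins.

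What else might spoil the measurement? Ample current from both constructs removes the worry of fitting a recovery buried in noise. The phosphatase-dead controls will show changes caused by the depolarisation itself, including gating relaxation on returning to −20 mV. Cells that tolerate fifteen seconds should tolerate ten, although that tolerance is no reason to hold them at +100 mV for longer than necessary.

On the kinetics you have supposed, I would expect the pulse to cover both channels. Keep it at ten seconds and +100 mV, followed by recovery at −20 mV.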